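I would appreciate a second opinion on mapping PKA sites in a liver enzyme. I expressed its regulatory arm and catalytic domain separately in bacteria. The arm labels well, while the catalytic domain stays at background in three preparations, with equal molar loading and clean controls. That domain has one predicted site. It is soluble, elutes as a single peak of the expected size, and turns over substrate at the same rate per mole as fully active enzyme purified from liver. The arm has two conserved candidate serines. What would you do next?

I would move straight to the two serines in the arm. A negative bacterial fragment is suspect when poor folding or aggregation may have concealed its sites, and in that case I would test shorter pieces nested within it. Your catalytic domain has native activity per mole, so the bulk of it is properly folded. PKA has been offered the working structure and has left it alone. Smaller pieces might label merely because you had destroyed that structure.

Make each single alanine substitution in the arm, along with the double mutant. Assay them beside the wild type with your existing controls, subtract background, and compare signal per mole. If the double mutant still labels, locate the remaining site by mass spectrometry.

Next, look for the same phosphopeptides in enzyme from hepatocytes after raising cyclic AMP. Test alanine and glutamate versions of the complete enzyme in cells lacking it. Report the catalytic domain as not detectably phosphorylated under these conditions, and revisit it only if the native enzyme shows a phosphate there.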